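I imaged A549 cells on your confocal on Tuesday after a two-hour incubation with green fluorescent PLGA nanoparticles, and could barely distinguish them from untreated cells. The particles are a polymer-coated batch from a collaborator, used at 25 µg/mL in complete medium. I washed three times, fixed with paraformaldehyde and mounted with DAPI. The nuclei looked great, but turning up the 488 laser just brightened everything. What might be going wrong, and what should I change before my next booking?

Most likely the particle signal is too weak to beat the cells' green autofluorescence, and more laser power raises both together. I'd check these in order.

1. The particles may be dim or have lost their dye. Image a drop of stock and your working dilution at Tuesday's settings. Then incubate some in medium for two hours and spin them down, since fluorescent supernatant suggests leakage. Either problem calls for a brighter, covalently labelled batch, ideally far-red.
2. Uptake may be low, so ask your collaborator what the coating is and how it's attached. PEG hinders cell contact, and a densely end-grafted targeting polymer such as polyglutamate may do the same, so request equally bright uncoated particles to check. If the particles are bright, compare 25, 100 and 250 µg/mL at 4 and 24 hours, checking cell health.
3. Processing may be costing you contrast. Mountant can extract encapsulated dye, fixation adds background, and fluorescein dims in acidic endosomes. Compare live cells in phenol red-free medium with cells freshly fixed for 10 minutes and quenched with 50 mM ammonium chloride.

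Before rebooking, run treated and untreated cells through a flow cytometer if you can. A clear shift suggests an imaging or processing problem, while no shift points to labelling or uptake.

On the confocal, collect around 500 to 540 nm, set the gain so untreated cells are barely visible, and take z-stacks looking for puncta. Fluorescent carboxylated polystyrene beads make a useful positive control.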